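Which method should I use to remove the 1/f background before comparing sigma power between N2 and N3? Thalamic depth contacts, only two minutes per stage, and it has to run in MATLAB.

I'd use specparam (FOOOF), which runs natively in MATLAB through Brainstorm or FieldTrip. Two minutes is enough with Welch spectra using 2-second windows and 50% overlap.

Fit each contact and stage separately over about 2–40 Hz, with peak widths of 1–6 Hz and at most four peaks, adding a knee for both stages if the log-log spectra bend. Subtract the aperiodic fit from the log spectrum and average over 11–16 Hz, which gives a value even when no peak is detected. Report raw sigma too, since a higher N3 background alone lowers this ratio.

If the fits are unstable, try IRASA in FieldTrip, keeping its wider resampled range clear of filter edges.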